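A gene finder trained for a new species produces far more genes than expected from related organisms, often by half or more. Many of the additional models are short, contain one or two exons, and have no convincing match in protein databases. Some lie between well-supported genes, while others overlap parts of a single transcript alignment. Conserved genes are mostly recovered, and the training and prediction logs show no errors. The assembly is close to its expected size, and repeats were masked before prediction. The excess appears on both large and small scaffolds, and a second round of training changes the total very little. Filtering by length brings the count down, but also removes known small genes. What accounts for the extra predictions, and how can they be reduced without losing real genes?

The excess is most likely a mixture of real genes split into pieces and spurious calls in noncoding DNA. Several models along one transcript suggest splitting, while unsupported models between good genes suggest false positives. Both commonly arise from training on partial or unusually short genes, or too little intergenic sequence. Retraining on the finder's own output preserves that bias.

First compare the training set's coding lengths, intron lengths and single-exon fraction with transcript alignments and a well-annotated relative. If it is skewed, rebuild it from 500 to 1,000 complete, nonredundant, evidence-supported genes, with up to 1 kb of flank free of neighbouring genes. If splits cluster at long introns, raise the intron limits. Also search the extras for transposon domains, since a generic library can miss native repeats. Many hits would justify remasking with a RepeatModeler library.

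Then predict with RNA-seq intron hints and protein alignments, which help join fragments. BRAKER3 is a good fallback if retraining fails.

Filter by support instead of length, keeping models with transcript evidence, homology or a non-transposon Pfam domain. Be strictest with single-exon models, and save rejects separately, since some may be real lineage-specific genes. Use the known small genes as a held-out control: they should survive, and BUSCO completeness should hold, as the total falls.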